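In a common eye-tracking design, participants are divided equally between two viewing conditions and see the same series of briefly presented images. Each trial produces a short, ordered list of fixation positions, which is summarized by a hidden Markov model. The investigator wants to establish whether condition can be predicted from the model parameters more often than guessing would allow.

Sparse observations leave a fitting algorithm with several local optima. Which one it reaches depends on its seed s, so the features are F(s), and accuracy averaged over images is A(F(s), y), where y denotes the labels. Averaging reduces the seed's influence, but what remains can rival a weak effect.

A permutation test changes y alone. If b(s) of B shuffles reach the observed accuracy, then p(s) = (1 + b(s))/(1 + B). Increasing B makes this value more precise without removing its dependence on s. Only refitting reveals that dependence.

Hence, select at least ten seeds in advance and rebuild all models under each, with matching state number and order. Cross-validate per image, starting from one principal component and confining all preprocessing estimates to training data. Use about 2,000 participant-level shuffles. Because shuffling destroys label information, their average should approach 50%, and a substantial excess suggests leakage.

Since no seed is privileged, present every seed's mean, median, chance level and p(s). Conflicting verdicts indicate fragility, while matching verdicts establish only computational stability.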